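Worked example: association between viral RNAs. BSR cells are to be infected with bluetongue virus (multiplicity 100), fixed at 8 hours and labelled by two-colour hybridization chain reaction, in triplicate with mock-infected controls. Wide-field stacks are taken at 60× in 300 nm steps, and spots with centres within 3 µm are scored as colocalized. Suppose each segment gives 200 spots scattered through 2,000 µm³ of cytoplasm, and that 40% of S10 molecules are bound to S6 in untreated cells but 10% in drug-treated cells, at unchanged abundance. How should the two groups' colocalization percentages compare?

At first sight, colocalization should follow binding, giving about 40% in untreated cells and 10% after the drug. Abundance is unchanged, so any chance overlap might seem to be a harmless background shared by both groups.

Whether it is harmless depends on how often an unbound S10 spot has an S6 spot within the scoring distance anyway. The S6 density is 200 spots in 2,000 µm³, or 0.1 per µm³. A sphere of radius 3 µm has a volume of about 113 µm³, so it contains roughly 11 S6 spots by chance. For randomly scattered spots, the probability that it contains none is about e⁻¹¹, or roughly one in 100,000. Cell boundaries reduce the available volume, but even in cytoplasm only 2 µm thick there would be roughly five neighbours, and about a 99% chance of a match.

Nearly every unbound S10 spot will therefore be scored as colocalized, just as the bound ones are. Sharing this background does not rescue the comparison, because it fills the whole scale and leaves no difference to recover by subtraction. Mock-infected cells will not reveal the problem, since they contain no viral RNA.

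The remedy is to reanalyse the stacks with a much tighter threshold, after correcting the offset between colour channels and fitting spot centres. At 0.5 µm, the search volume is about 0.52 µm³ and chance matching is roughly 5%. If true pairs are efficiently detected, the scores would then be roughly 43% and 15%. Randomizing spot positions within each cell's cytoplasm would provide the chance baseline.

With the 3 µm rule as written, both groups will show close to 100% colocalization, and the real fourfold fall in binding will be invisible.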